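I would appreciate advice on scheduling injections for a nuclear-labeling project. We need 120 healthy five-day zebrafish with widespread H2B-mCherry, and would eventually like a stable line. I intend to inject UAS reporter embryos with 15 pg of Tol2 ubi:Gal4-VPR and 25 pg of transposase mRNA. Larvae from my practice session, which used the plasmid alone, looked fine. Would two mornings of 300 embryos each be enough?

That mix will probably leave almost nothing alive by day five, however many mornings you book. Gal4-VPR looks harmless without transposase, probably because expression is brief and sparse, so your practice session did not test the real conditions. Here is what I would do.

1. Change to QF-VPR and a QUAS reporter. This matters most. Activation is similar, but most embryos tolerate it at your dose. The two share VPR, which implicates Gal4's DNA-binding domain, so do not count on the milder KalTA4 to rescue things. If you are tied to UAS fish, test much lower doses or an inducible or tissue-specific promoter. Driver mRNA suits early readouts only. No safe dose of ubiquitous Gal4-VPR is established.

2. Try 1, 3, 7.5 and 15 pg, always with your 25 pg of transposase mRNA. Spread about 100 embryos per condition over three clutches, and record normal, deformed and dead animals through day five. The ranking should hold, but evidence on exact thresholds is thin.

3. Run two controls alongside: transposase by itself, and a frameshifted driver plus transposase. If both groups stay well, you can attribute toxicity to the expressed protein.

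4. Set the total at 120 divided by the proportion of injected embryos that become healthy, red larvae. Should that be 0.4, you would need 300, or about 375 with a cushion. Should it be close to zero, change the design, as the stragglers probably make little driver.

5. Build the permanent line with heat-shock QF-VPR, beginning with one hour at 37°C from day two. Even QF-VPR is toxic at high levels, and ubiquitous versions tend to give few founders, whose expression may be too weak.

6. Image both the injected fish and their offspring to confirm that nuclei are bright enough in the tissues you need. Survival alone does not show that the driver works.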